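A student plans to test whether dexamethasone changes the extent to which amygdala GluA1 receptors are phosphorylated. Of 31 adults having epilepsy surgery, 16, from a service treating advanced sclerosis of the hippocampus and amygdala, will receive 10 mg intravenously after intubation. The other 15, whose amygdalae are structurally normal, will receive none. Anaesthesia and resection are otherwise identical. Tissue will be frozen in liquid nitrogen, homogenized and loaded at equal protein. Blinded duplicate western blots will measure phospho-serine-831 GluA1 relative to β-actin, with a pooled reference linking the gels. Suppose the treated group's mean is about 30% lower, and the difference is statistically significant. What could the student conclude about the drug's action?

I'll follow a GluA1 subunit from the patient to the gel. In a structurally normal amygdala it sits mostly in neuronal dendrites and synapses. In a sclerotic one, its surroundings have been changing for years before any dexamethasone arrives: neurons have died, synapses have gone and reactive glia have taken their place. Surviving receptors have also experienced a different history of seizure activity, which can alter phosphorylation by CaMKII and PKC.

During surgery, the subunit meets anaesthetic and then loses its blood supply. ATP falls while phosphatases keep working, so serine 831 could change within minutes, before freezing. That could matter if one group's tissue consistently waited longer, but with identical anaesthesia and resection I'd expect it mainly to add scatter.

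Homogenization then mixes the subunit with protein from every surrounding cell. Glia supply plenty of protein and β-actin but comparatively little GluA1, so neither equal loading nor actin normalization corrects for missing neurons. If sclerotic tissue contained 30% less GluA1 per unit of actin, with exactly the same fraction phosphorylated, I would get the entire reported difference. A loss of roughly that size is quite plausible in advanced sclerosis, and all the treated patients come from that service.

The student can therefore conclude only that the treated, sclerotic tissue contains less phospho-serine-831 GluA1 relative to actin. I think tissue composition is the likeliest explanation, and the drug's action remains undetermined. Measuring phosphorylated against total GluA1, with neuronal and glial markers, would address receptor loss, but would still leave disease effects on phosphorylation inseparable from treatment. Testing dexamethasone requires treated and untreated patients with comparable pathology, ideally randomized within one service, with the phospho-to-total GluA1 ratio as the outcome.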